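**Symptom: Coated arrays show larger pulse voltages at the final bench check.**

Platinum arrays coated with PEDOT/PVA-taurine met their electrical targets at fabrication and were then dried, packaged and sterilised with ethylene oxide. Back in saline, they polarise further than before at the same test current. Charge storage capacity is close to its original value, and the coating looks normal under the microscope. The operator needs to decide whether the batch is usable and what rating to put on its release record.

Measure the charge injection limit again and rate the batch on the new value. A decline is expected after drying and ethylene oxide, and does not by itself mean that the batch is faulty. Storage capacity can initially hold steady through this decline, so it cannot justify keeping the fabrication rating.

Confirm that aeration is complete and that the arrays are fully rehydrated in buffered saline. Deliver charge-balanced biphasic pulses with the original settings. Deduct the access voltage from the end-of-cathodic-phase voltage, and increase the current until the remainder is −0.6 V versus Ag/AgCl. Then calculate:

Limit = current × phase width ÷ geometric area.

Derive release values and tolerances from the array means, and compare them with the charge the application needs. A sound coating should still outperform bare platinum several times over. Verify polarisation again once implanted.

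The supporting data are sparse and do not show which processing step is responsible. To find out, test the next batch before and after processing, alongside arrays that are only dried and rewetted.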